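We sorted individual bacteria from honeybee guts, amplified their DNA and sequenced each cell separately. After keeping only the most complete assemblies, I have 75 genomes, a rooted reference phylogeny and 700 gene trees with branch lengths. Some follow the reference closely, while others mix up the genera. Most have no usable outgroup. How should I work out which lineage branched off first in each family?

Sort the families by how much transfer they show before trusting a root fitted to your reference. The mixed genera suggest transfer or tree error. Both undermine parsimonious reconciliation, and heavy transfer can make a single tip look like the earliest lineage.

1. Obtain minimal ancestor deviation roots. With d as path length and a as the ancestor of leaves i and j, these minimize the root mean square of 2d(a,i)/d(i,j) − 1 over all pairs. They resist both problems but suffer when evolution is far from clocklike.
2. Reconcile the rooted trees with your reference and calculate transfers per leaf.
3. Leave those roots in place above about 0.05, or 0.1 for exceptionally reliable trees. Both limits are approximate.
4. Reroot the rest by reconciliation, charging 1 per loss, 2 per duplication and 5 per transfer. The usual transfer charge of 3 gives poorer roots.

For indirect reassurance, compare the smaller-to-larger root clade size ratio in widespread families with your reference's. They should be similar if genes rarely cross its deepest division.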